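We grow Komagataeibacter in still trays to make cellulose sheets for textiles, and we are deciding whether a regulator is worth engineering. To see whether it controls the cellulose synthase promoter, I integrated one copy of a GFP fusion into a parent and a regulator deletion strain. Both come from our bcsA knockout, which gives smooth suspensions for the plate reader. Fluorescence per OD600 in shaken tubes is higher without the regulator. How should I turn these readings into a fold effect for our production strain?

Readings like yours arise because cellulose traps cells and spoils optical density, so people remove the synthase and measure what is left. The resulting ratio describes the regulator in cells that cannot make cellulose. It carries over to a producer only if the two mutations do not interact, and having the knockout in both strains does not guarantee that.

A polysaccharide deletion can create an apparent effect of around twofold where intact cells show almost none. Support for this comes from a single regulator and promoter in Vibrio fischeri, with no known mechanism. Your distortion could be different or absent, so measure it directly.

1. Integrate the same fusion into the cellulose-producing parent and its regulator mutant. These strains supply your answer.
2. Grow them beside the existing pair in still culture, with the trays' medium, temperature and liquid depth. Shaken tubes may give a different regulatory response. Include independent cultures and reporter-free blanks.
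3. Collect each sheet with its liquid and release the cells by thorough dispersal, using cellulase if needed. Treat all strains alike.
4. Read fluorescence and OD600 from the same suspension, and subtract background. If fragments persist, compare with total protein from washed cells, because missed biomass makes a heavy producer look brighter.
5. Divide normalised mutant fluorescence by parent fluorescence in the producing pair. Give a confidence interval and the absolute difference.
6. Fit log activity against regulator genotype, bcsA genotype and their interaction. Accept the smooth strains for later work on this promoter and condition only if the interaction's interval is narrow and close to zero. Otherwise, confirm the strains and normalisation and keep the producers' value.

If the producers' ratio is near one, do not base the engineering decision on repression of this promoter. The regulator might still affect sheet yield through other genes.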